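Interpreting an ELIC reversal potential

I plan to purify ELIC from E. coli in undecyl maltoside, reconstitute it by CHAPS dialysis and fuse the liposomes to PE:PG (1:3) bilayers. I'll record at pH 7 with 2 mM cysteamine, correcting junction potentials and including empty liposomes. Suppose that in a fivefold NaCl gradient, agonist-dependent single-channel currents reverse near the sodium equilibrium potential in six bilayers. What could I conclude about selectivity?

The reversal potential reflects the relative permeabilities of the ions present. In a fivefold NaCl gradient, a perfectly sodium-selective pore reverses at roughly 40 mV, with the concentrated side negative, whereas a chloride-selective pore reverses at the opposite polarity. A pore that passes both equally reverses near zero. Agonist dependence, together with silent empty-liposome controls, ties the currents to ELIC.

Might purification and artificial lipids have created the preference? Lipids can strongly affect gating, and negatively charged PG can raise local cation concentrations and conductance. Charge selectivity, however, is set mainly by residues lining the pore, and a channel that still opens to agonist is very unlikely to have had these grossly rearranged. Surface charge could shift the exact permeability ratio, but would hardly produce near-ideal selectivity in an otherwise indiscriminate channel of this size.

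You could conclude that ELIC is strongly cation-selective, passing Na⁺ far more readily than Cl⁻. The Goldman-Hodgkin-Katz equation, using activities, will give the ratio or its lower bound, while ranking Na⁺ against other cations would take bi-ionic recordings.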